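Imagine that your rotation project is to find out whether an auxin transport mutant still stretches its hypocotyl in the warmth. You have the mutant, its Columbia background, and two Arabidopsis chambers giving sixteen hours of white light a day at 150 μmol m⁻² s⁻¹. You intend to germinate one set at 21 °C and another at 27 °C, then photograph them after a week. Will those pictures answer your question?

Probably not, because even your wild type will barely respond. Seedlings warmed from germination in bright long days elongate only marginally. How would you recognize a mutant that fails to stretch when the normal plant hardly stretches either?

Now leave the lamps just as bright and shorten the day to eight hours. After a week, warm Columbia seedlings will be about three times as long as 22 °C controls. You see why intensity, day length and the timing of warmth must be chosen together.

So begin with wild type alone. Grow it at both temperatures in your long days, at your usual brightness and at 10 μmol m⁻² s⁻¹. Write down the actual lengths as well as the percent gain. Dimming restores the response in continuous white light, but its benefit isn't established for day/night cycles, so you need to see it on your own plates.

If a long-day condition responds strongly, test your mutant there. If neither does, or you need bright light, switch to eight-hour days, recheck wild type, and then bring in the mutant.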